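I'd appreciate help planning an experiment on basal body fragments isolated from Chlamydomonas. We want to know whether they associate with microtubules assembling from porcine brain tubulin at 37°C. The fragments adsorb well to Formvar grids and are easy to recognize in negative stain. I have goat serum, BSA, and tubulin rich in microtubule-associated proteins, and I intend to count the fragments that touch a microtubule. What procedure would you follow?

The usual procedure is to block on ice and go straight to warm tubulin, but cold-blocked Formvar can still hold microtubules by itself. Some would cross your fragments by accident and be counted as bound. The essential addition is a second serum block at 37°C. Warming may uncover adhesive sites, and plain warm buffer would leave those open.

1. Adsorb the fragments on ice for 10–15 minutes.
2. Keep the grids on ice for 10 minutes on 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with protease inhibitor cocktail at 1:100.
3. Give them 3 minutes on ice on 5% BSA in that saline.
4. Rinse with cold tubulin buffer (80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA).
5. **Return them to 10% goat serum with inhibitors for 15 minutes at 37°C**, then rinse briefly to limit carryover.
6. Float them on cold tubulin at 2 mg/mL with 1 mM GTP and 5% glycerol, and move them to a humid 37°C chamber.
7. After about 5 minutes, fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

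This approach rests on largely qualitative evidence from one system, so validate it first. Leave out the fragments and count microtubules in random fields after no block, cold blocking, and the full procedure. Unblocked grids confirm assembly. Fully blocked grids should be almost clear, and need a longer warm block and another test if they aren't.

Judge your contact fraction against latex beads of similar size, blocked identically. Examine tubulin alone for mesh-like particles that could pass for fragments, and set a size cutoff from them, starting near 200 nm. Also check fragments in GTP alone for damage.

Contact above the bead level would support association, but would not tell you whether the fragments nucleated the microtubules or caught them.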